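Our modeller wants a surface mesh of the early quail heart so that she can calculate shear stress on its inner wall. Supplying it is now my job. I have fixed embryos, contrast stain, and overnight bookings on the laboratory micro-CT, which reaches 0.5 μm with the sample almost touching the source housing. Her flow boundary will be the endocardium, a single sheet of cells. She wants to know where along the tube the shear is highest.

Above all, I must wrap the sample straw in reflective Mylar. A night of radiant heat can soften the endocardium's outline and make it sag, and the solver would treat that sag as anatomy. At a given flow rate, wall shear in a round tube varies with the inverse cube of radius, so a false narrowing could become her peak. Rigid mounting and settling leave the heat input untouched, and software alignment can't undo deformation. The film reflects heat at little cost in X-rays.

The work will go in this order.

1. I'll collect confocal stacks before staining. Preparation can shrink tissue and collapse lumens, possibly through the stain's high osmolarity, so she needs an independent record of the geometry.

2. I'll place each stained embryo in just-melted cocoa butter in a plastic straw about 4 mm across. Once set, it gives gentle support and stops drying.

3. I'll wind a few snug layers of film over the embryo's level, fasten them beyond the imaged region, and confirm that nothing touches during a complete rotation.

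4. After equilibration, I'll take two projections at one angle, several minutes apart. If the tissue is still moving, I'll add film or back away from the source.

5. I'll scan the heart at 0.5 μm, stitching overlapping fields if necessary.

6. I'll begin segmentation with an intensity threshold. Crystalline as it is, cocoa butter looks smooth at this scale, so I'll deal with texture or voids only if I see them.

7. Before meshing, I'll check that the lining is crisp and continuous, verify it in histological sections, and compare the lumen with the confocal stacks. Even a sharp scan can underestimate its volume.

The shielding has only limited, qualitative support, and the best layer count is unknown. I'll try a spare both ways, starting wrapped so that lasting damage doesn't spoil the comparison.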